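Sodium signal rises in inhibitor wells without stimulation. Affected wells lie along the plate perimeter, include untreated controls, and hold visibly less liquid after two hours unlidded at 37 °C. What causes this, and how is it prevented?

This is an evaporation edge effect. Water loss concentrates the buffer and shrinks the cells, altering both sodium and dye signal, which explains why untreated wells rise too.

1. Keep the plate lidded and humidified during incubation, and use an optical seal for long reads.
2. Fill the perimeter wells with water or PBS (200 µl in a 96-well plate) and use only inner wells for samples.
3. Shorten the time at 37 °C, or increase the assay volume if the plate must stay open.
4. Randomise treatments so that inhibitor and position aren't confounded.

Repeat the affected experiment, since subtraction won't undo osmotic stress. First run an untreated plate for two hours, checking for stable volumes and matching baselines across the wells you'll use.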